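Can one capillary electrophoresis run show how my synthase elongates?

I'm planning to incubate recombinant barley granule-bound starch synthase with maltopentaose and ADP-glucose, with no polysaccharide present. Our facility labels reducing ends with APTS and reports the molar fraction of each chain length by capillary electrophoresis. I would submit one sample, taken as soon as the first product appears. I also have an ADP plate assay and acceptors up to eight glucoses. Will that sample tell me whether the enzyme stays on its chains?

It will mostly show the step from five glucoses to six, where this enzyme appears to release its product. The change comes later, whichever instrument separates the sugars. Seven-unit chains build up, activity is almost three times higher on eight-unit chains, and a low tail stretches toward twenty.

Book a series instead. Include a sample taken before donor addition, and keep collecting until products are well past seven units. Leave out late points where anything shorter than maltopentaose is increasing.

Use your plate assay to get a relative initial rate k for each length. Then solve dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) for the molar amounts c, varying the rates you cannot measure. Overlay this release-every-step prediction on electropherograms with the same total glucose added.

An excess tail could mean retention, though very fast reuse of released long chains could also produce it. To decide, submit several low-conversion samples of the eight-unit acceptor, starting within minutes. Subtract the starting impurities, divide products of ten or more units by all products, and plot that against conversion. Report support for processivity if the zero-conversion intercept is clearly positive, and treat that length as distributive if it vanishes.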